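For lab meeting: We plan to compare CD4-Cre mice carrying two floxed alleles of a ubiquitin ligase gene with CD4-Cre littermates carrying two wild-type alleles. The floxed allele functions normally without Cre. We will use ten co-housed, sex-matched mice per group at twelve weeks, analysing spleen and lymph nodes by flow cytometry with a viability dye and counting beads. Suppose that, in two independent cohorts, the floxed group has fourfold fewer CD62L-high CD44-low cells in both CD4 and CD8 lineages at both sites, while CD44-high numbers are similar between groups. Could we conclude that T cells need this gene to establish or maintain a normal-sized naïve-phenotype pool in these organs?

A fourfold reduction means losing 75% of the naïve-phenotype cells, so any alternative explanation has to be large. Variation in dissection and cell recovery is usually in the tens of percent per mouse and shrinks considerably when averaged over ten animals. It would hardly reproduce this loss at two sites in two cohorts while sparing CD44-high cells. Because your beads give absolute numbers, expansion of another population cannot create the deficit by dilution.

Cre toxicity is controlled by having Cre in both groups, and the floxed allele behaves normally without it. Co-housed, sex-matched littermates leave little room for age, microbiota or general background to produce a difference this size. An effect in both lineages also fits the driver, since CD4-Cre deletes around the double-positive thymocyte stage. Some deletion occurs outside T cells, but it is generally limited beside the near-complete deletion within them, making it a much less likely cause.

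CD62L can be shed within minutes during handling, which is fast enough to matter. However, it would have to push three quarters of the naïve cells out of the gate selectively in one genotype, in both tissues and both cohorts. Ordinary processing differences would not do that, and such shedding would leave a conspicuous CD62L-low CD44-low population in the plots you already collect.

Reduced thymic output, poor survival, altered homing and conversion to a memory-like phenotype all remain possible, and similar CD44-high counts do not exclude conversion followed by death. Each, though, is a way of failing to establish or maintain the naïve-phenotype pool in these organs, and your wording does not choose among them.

Yes, that result would support your conclusion with little risk of being misleading, and you can run the comparison as planned.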